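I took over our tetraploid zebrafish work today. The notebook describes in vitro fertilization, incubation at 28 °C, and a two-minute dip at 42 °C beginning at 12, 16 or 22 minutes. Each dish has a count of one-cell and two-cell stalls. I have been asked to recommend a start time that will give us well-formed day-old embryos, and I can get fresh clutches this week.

Ranking these dishes by stalls would have me mistake doubling for health. Neither stall number nor stall type measures heat tolerance, which depends on the stage heated. The safest moment, between pronuclear fusion and first prophase, lasts roughly two minutes and comes near minute 18. The notebook skips it.

I will provisionally recommend 18 minutes. Since our embryos could run slightly fast or slow, I will stain a fixed series to locate fusion, then shock siblings every two minutes from 12 to 24 across several clutches. Normal morphology at one day will decide, with spreads confirming 100 chromosomes.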